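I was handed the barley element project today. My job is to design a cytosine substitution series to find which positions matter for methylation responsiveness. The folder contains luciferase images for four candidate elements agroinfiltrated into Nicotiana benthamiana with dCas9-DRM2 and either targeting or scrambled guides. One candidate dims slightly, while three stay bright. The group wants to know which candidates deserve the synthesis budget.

I can't discard the three bright ones yet. These images only test adding methylation, and the leaf may have got there first. An element that needs methylation could look just like them. I need a demethylation test before designing mutants.

First, I'll confirm that each element sits upstream of a minimal promoter, since it may give no signal alone. I'll add a minimal-promoter-only reporter and a known methylation-independent element, which should both stay flat.

Second, I'll design central and terminal guides and use them separately. Editing appears to be local, so one unlucky position could hide a response.

Third, I'll pair every guide, including a scrambled one, with dCas9 fused to the human TET1 catalytic domain, the dead TET1 fusion, and dCas9 alone. Active and dead DRM2 will run alongside, because some candidates may remain unmethylated.

Fourth, I'll compare patches within leaves, compute R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), and test log R against zero across plants. Below one, methylation helps the element, and above one, it represses it. The directions reverse for DRM2. If inactive proteins cause similar changes, I'll suspect binding.

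Fifth, I'll bisulfite sequence reporters from scrambled and targeted patches. Host methylation is an inference from very limited evidence, with no general effect size, and our DRM2 could just be weak. A high baseline makes TET1 the informative test, while a low one favors DRM2. Without a methylation change, a flat signal settles nothing.

Finally, if leaves look saturated, I'll test added methylation in Saccharomyces cerevisiae, which has none. I'll integrate the element upstream of an aureobasidin A resistance gene, express dCas9-MQ1(Q147L), compare growth with targeting and scrambled guides across at least eight colonies, and check reversal by methylation inhibitors. A negative there won't exclude a candidate, because yeast lacks plant regulators.

The budget goes to candidates with a confirmed response in either direction.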